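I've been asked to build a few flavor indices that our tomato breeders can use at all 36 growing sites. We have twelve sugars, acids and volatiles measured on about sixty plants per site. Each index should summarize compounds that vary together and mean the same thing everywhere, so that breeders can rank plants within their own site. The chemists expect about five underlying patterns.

An index only travels if its component is shared, so I need to settle that first. I could run a PCA per site and keep components with Tucker congruence of at least .95. But each fit absorbs local noise, and rotation can leave shared and local patterns mixed. Even with maximal congruence rotation, I could miss exact sharing about half the time. Rejecting a component at .89 might cost the breeders a good index.

I'll force some loadings to be identical and see what that costs.

First I'll standardize within sites and set Q = 5, also trying the next most plausible total. For site i, with nᵢ plants, in cluster k, my model is Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. C has s common columns, Bₖ has Q−s cluster-specific columns, and scores are uncorrelated with unit variance.

I'll initialize C from pooled data and Bₖ from cluster residuals. Then I'll decompose Xᵢ[C, Bₖ] = UDVᵀ by SVD, set Fᵢ = √nᵢ·UVᵀ, regress all stacked data on common scores for C, and regress each cluster's data on specific scores for Bₖ, cycling to convergence. Sites then move to their best-fitting clusters, and I refit until none moves. I'll keep the best of 25 random partitions plus one from the all-specific model. A scree test on all-specific models gives the cluster count.

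For every s from 0 to Q, I'll record R(s) = 1 − residual SS/total SS, then maximize [R(s)−R(s−1)]/[R(s+1)−R(s)] with the models ordered from all common to all specific. In terms of common components, that means finding where the next one costs most relative to the last. I'll inspect the curve too, since ratios cannot select endpoints.

I'll rotate C and Bₖ separately and use the common scores as indices. Similar specific components can pass as common, and the model cannot represent correlations between common and specific scores, so I'll compare starts and neighboring solutions before handing anything over.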